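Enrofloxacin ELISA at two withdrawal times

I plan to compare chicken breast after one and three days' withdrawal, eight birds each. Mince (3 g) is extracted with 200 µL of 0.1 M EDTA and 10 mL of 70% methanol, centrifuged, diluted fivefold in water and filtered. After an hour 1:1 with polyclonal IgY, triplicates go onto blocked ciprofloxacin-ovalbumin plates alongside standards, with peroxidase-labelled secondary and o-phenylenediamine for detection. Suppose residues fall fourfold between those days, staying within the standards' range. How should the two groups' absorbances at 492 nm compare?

I start with what generates the colour. Enrofloxacin in the extract occupies IgY during the hour of preincubation, leaving less antibody free to bind the ciprofloxacin-ovalbumin on the plate. Only plate-bound IgY survives washing and recruits the peroxidase secondary, so more residue means less colour. Coating with ciprofloxacin is reasonable because it differs from enrofloxacin by only an ethyl group.

I do wonder whether methanol carried over from the extraction could weaken antibody binding, which would lower the absorbance and look like drug. The fivefold dilution takes 70% down to at most 14%, and mixing with antibody halves that to 7%, or roughly 6% allowing for water from the meat. Polyclonal antibodies usually tolerate this with modest effects. Both groups also receive the same amount, so methanol would have to suppress binding almost completely to erase their difference. It could bias concentrations read against solvent-free standards, but I see no reason for it to reverse the comparison.

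I also consider ciprofloxacin formed in the birds, since it will compete for the antibody too. To hide the decline, it would have to persist at levels rivalling the day-one enrofloxacin. It is normally the minor residue in chicken muscle and also clears during withdrawal, so that is unlikely.

I therefore expect the three-day group to give higher absorbance at 492 nm than the one-day group, closer to the zero-drug standard. The absorbance need not rise fourfold, because the response is sigmoidal against log concentration, and the size of the gap depends on the slope and where the samples fall on the curve. I would convert each bird's absorbance to concentration, and expect those values, as enrofloxacin equivalents, to be roughly fourfold lower on day three.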